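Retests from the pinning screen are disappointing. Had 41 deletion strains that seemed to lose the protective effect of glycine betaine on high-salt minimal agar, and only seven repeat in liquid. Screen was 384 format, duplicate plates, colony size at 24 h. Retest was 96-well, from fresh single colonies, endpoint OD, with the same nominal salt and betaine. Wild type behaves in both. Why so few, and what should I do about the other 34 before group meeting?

Most of the 34 are probably screen noise, and seven out of 41 is a reasonable yield. With only duplicates across a large library, some strains will look bad by chance, especially when colonies are small and affected by pinning, edges and neighbours. However, you also changed the assay, so I'd call them unconfirmed for now.

The next likeliest explanation is that endpoint OD hides real defects. A strain with a longer lag or slower growth can look poor at 24 hours on agar yet catch up in liquid, which growth curves would reveal. Some effects may also be specific to agar, where drying raises the salt concentration and cells grow as crowded colonies. Finally, the library wells may contain mixtures or secondary mutations, so your single colonies may differ from what you pinned.

Before the meeting, go back to the images. Normalise for plate and position, check that the duplicates agree, and compare each strain on salt with and without betaine, and without salt if you have it. Strains that are small everywhere are simply poor growers. See whether the 34 cluster near your cutoff or in particular rows or plates.

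Then do one experiment with all 41 on the original agar. Pin both the library material and your purified isolates, with at least four scattered replicates, wild type throughout and a filler border. Use no salt, salt, and salt plus betaine, and image at about 16, 24 and 48 hours. Pregrow in minimal medium, since yeast extract carries betaine over. If neither version repeats, drop the strain. If both do, it is agar-specific or kinetic, so run growth curves at two or three salt levels. If only the library material does, check both by PCR. If you can't pin in time, spot dilutions of the best ten.

Present it as 41 candidates, seven confirmed in an independent assay and 34 awaiting an agar retest, with complementation of the seven as your next step.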